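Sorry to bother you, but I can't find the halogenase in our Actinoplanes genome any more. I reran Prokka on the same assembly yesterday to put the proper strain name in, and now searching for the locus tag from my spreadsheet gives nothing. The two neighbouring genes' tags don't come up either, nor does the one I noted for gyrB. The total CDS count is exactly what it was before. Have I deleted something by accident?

No, it's very unlikely that you've deleted anything. The CDS count is unchanged and even the gyrB tag has vanished, so the rerun has almost certainly just given every gene a new locus tag prefix. That can happen if you change the locus tag setting, edit the FASTA headers or use a different Prokka version.

Open the new .tsv or .gff file and search for just the number from your old tag, including the underscore. With the same contigs in the same order and the same settings, the numbering should be unchanged. Try gyrB first, since it's easy to recognise, then check that the halogenase has the expected length and neighbours.

If the numbers have shifted too, look it up by its coordinates, or BLAST the old protein sequence against the new .faa file. A related halogenase will do as the query if the old files were overwritten. Searching by name is less reliable, because Prokka may have called it a hypothetical protein.

To make your spreadsheet work again, rerun into a fresh folder with the original version and settings, adding --locustag followed by the old prefix and --strain followed by the proper name. If you prefer the new prefix and the numbers match, a find and replace in the spreadsheet is quicker. Either way, add columns for contig, coordinates and protein sequence, as the tags will probably change again when you submit to NCBI.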